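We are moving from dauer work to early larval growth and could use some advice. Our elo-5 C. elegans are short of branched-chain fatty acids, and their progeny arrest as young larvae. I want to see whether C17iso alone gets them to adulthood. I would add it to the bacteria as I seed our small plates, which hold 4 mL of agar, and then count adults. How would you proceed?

Order C17iso as its high-purity methyl ester. With lipid added to food at seeding, a free fatty acid can leave a defect unchanged even though the ester corrects it. Continued arrest on the acid would therefore not show that C17iso is insufficient. A sodium salt gives the same species in buffer and may do no better.

1. Prepare a 100 mM stock in ethanol, check that it has dissolved, and store it frozen.
2. Begin at 100 µM, a workable dose for this ester. Base the calculation on the agar: 0.1 mM × 4 mL ÷ 100 mM gives 4 µL per plate.
3. Blend that into the bacteria and seed at once. Controls receive 4 µL of ethanol.
4. Add synchronized eggs and count adults once wild-type controls have matured, checking again later for partial rescue.
5. If arrest persists, vary the dose and measure C17iso in washed larvae before drawing conclusions.

The case for preferring esters rests mainly on arachidonate. Parallel plates with 100 µM free C17iso will show whether form matters for your lipid.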